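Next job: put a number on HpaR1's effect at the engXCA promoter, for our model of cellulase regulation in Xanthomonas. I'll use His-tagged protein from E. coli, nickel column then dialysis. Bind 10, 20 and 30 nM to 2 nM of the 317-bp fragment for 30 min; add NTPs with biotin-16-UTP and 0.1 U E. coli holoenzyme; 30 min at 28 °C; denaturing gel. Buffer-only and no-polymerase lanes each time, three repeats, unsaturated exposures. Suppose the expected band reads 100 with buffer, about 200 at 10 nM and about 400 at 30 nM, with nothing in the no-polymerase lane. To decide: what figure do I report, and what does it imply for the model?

Your assay borrows a system built around E. coli promoters, so it relies on that polymerase recognising your promoter and responding to your regulator. Xanthomonas is also a gammaproteobacterium, with a closely related housekeeping sigma factor and core enzyme. The expected band in the buffer lane shows that the fragment is used, and its absence without polymerase excludes transcription by the HpaR1 preparation alone. The foreign enzyme and linear template could alter the size of the response, but are unlikely to invent a dose-dependent activation.

I also considered whether adding protein simply protects dilute polymerase and would boost any template. For a small regulator, 30 nM is only roughly 0.5 µg/mL. Carrier proteins are normally used at around 100 µg/mL, and the polymerase itself probably contributes more protein than your HpaR1 does. A carrier effect would require three quarters of the activity to be lost without this tiny addition, which is unlikely. Contaminants from the nickel column would be scarcer still, and a matched dialysis buffer accounts for salts. An unrelated promoter would be a useful check if you want to claim promoter selectivity, but I would expect it to change little.

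Biotin incorporation should not distort the comparison, since you are measuring the same transcript in every lane and keeping the exposures unsaturated.

Report about fourfold activation at 30 nM HpaR1, and twofold at 10 nM, relative to buffer, specifying E. coli holoenzyme and the linear 317-bp template at 28 °C. For your model, this supports HpaR1 as a direct positive regulator of engXCA that needs no other Xanthomonas factor to stimulate transcription. The response is still rising at 30 nM, so fourfold is not an established maximum and you cannot yet extract a half-maximal concentration. Extend the titration if you need those parameters, and treat the magnitude in cells as a separate measurement.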